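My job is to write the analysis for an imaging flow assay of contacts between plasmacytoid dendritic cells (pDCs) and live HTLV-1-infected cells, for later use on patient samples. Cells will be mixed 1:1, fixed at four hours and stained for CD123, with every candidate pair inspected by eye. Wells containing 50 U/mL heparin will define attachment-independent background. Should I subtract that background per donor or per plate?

Coincident cells masquerading as pairs are the familiar hazard, but inspecting the images covers that. Either subtraction, though, treats a soluble rival for binding as a blank, when the thing being bound is woven into a cell coat. A rival may not penetrate such a coat, and one that holds on in several places may add attachments of its own.

The coat here is viral biofilm, and heparin's charged chains probably span the gap between it and the pDC. My background could exceed my signal, yielding negative contact frequencies that someone might read as a patient defect.

Heparin can't be the blank. With intact infected cells it tends to increase pairing and interferon, while transmission doesn't detectably move, though support for this is still slim. I'll report each condition unsubtracted, from about 8,000 events, as conjugates / (conjugates + single pDCs + single infected cells), and compare within donor and line. I'll request wells with the envelope's receptor-binding domain as the inhibition control, checking what it does to pairing before treating it as any baseline. Interferon will need its own 20–24-hour plate, and transmission its own reporter assay.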